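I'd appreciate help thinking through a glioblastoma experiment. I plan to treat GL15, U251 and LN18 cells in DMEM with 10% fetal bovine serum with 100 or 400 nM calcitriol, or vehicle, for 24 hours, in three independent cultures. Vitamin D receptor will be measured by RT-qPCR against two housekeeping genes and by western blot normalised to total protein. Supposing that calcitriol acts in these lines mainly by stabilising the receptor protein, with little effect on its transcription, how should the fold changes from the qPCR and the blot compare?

Within minutes of dosing, calcitriol enters the cells and binds the receptor, which partners with RXR and accumulates on chromatin. Serum proteins hold much of the hormone, but 100 nM should still give high occupancy of a receptor with subnanomolar affinity. Over the following hours, synthesis continues while degradation slows, so protein accumulates from an unchanged pool of mRNA. Since the unliganded receptor turns over within hours, a day is enough for this to show.

The cells could instead be dying by harvest, distorting both measurements. That would require substantial injury within one day, whereas these concentrations in 10% serum generally cause, at most, slower growth over several days. Toxicity is unlikely to drive the comparison.

The cells may also induce CYP24A1 and begin destroying the hormone. They would need to clear nearly all of a large excess to empty the receptor, so it should remain substantially occupied at 24 hours. A brief cold wash is too short to reverse the accumulation, and whole-cell lysis in SDS recovers the chromatin-bound fraction.

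The blot should therefore show the larger fold change, with qPCR staying near one. At steady state, the protein increase approximates the increase in half-life, so doubling or tripling the half-life would give roughly two- to threefold more protein. The two doses may look similar because both are near saturation, while the size of the increase may differ between lines. This pattern would support stabilisation, although a cycloheximide chase would be needed to distinguish it from increased translation.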